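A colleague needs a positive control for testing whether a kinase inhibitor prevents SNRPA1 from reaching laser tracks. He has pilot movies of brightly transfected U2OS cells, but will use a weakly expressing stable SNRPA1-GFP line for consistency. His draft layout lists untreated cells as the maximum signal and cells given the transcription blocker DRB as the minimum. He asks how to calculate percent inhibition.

Percent inhibition is 100 × (1 − E_test/E_control), where E is track enrichment above baseline. Below saturation, E scales roughly as sites × affinity × free fraction. At low expression, SNRPA1 appears mostly tied up in splicing, so untreated E approaches zero and the ratio becomes meaningless. DRB can release protein, so expect his controls to run backward.

He should confirm a stripe after an hour of 50 μM DRB, or at two- to fourfold higher expression, then compare kinase inhibitor with vehicle in that condition. The answer will describe that condition, without establishing normal endogenous recruitment.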